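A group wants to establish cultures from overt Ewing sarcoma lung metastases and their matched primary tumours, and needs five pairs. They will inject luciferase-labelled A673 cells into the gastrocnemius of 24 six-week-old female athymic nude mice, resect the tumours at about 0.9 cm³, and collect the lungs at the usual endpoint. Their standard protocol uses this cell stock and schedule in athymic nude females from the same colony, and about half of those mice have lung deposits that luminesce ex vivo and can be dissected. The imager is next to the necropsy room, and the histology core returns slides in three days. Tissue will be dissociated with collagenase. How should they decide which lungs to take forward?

Start with the numbers. If about half of 24 mice develop dissectable lung deposits, the group can expect around twelve candidates for five pairs. The straightforward approach is to image the lungs at necropsy and take forward those with a glowing deposit that can be cut out.

If they ended up without five pairs, what would be the likeliest cause? One worry is that A673 spreads poorly in nude mice, which retain natural killer cells. But their figure comes from the same stock, schedule, sex and colony, so there is little reason to discount it. Even with a few losses at surgery, getting fewer than five positive mice would be unusual.

Could the light mislead them? Signal from a regrowing leg tumour can confuse imaging in a whole animal, but hardly in isolated lungs. Luminescence fades after death, but the imager is next door and their procedure already detects these deposits. Scattered cells might glow without forming an overt metastasis, which is why a dissectable nodule should also be required. A deposit that has silenced luciferase could be missed, but that costs only a candidate.

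Would histology be a safer way to choose? It would establish what a nodule is, but fixed tissue cannot be cultured, and fresh tissue would deteriorate over three days. A discrete nodule that luminesces is already good evidence of living tumour. The likelier loss comes afterwards, when a small deposit fails to grow or mouse fibroblasts take over. A673 grows vigorously, so I expect that to be modest, and the spare candidates should cover it.

They should use their usual ex vivo imaging and take forward, that same day, every lung with a luminescent, dissectable deposit, trimming away normal tissue before collagenase. The one precaution is to culture or viably freeze every primary at resection, labelled by mouse, because they cannot yet know which animals will supply the matching metastases. I'm fairly confident this will give them their five pairs.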